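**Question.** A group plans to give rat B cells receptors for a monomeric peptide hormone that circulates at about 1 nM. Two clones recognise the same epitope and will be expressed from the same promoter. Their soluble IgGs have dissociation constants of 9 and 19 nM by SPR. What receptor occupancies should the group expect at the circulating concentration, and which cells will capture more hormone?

**Model answer.** Simple equilibrium gives 10% and 5%, but those figures extrapolate from an isolated protein to a differently built one on a living cell. Any such extrapolation omits whatever the new context contributes. That contribution may differ between candidates, and it need not be large to overturn a twofold lead.

In this case the isolated protein is IgG and the working version is membrane immunoglobulin. For insulin, occupancy on washed B cells can lie well above or below the SPR prediction, enough to reverse two clones at equal receptor density. Few clones support this, and there is no known mechanism from which to predict another hormone's behaviour. It is nevertheless grounds to suspect that the group could misjudge capture and favour the wrong cells. Nor can they assume that the membrane will improve both clones.

Because soluble affinities may misrank receptors, the expectation should come from measurements on the rat B cells themselves. Express both clones and a nonbinder, and select the same narrow range of surface immunoglobulin with a Fab. Titrate singly biotinylated rat hormone from below 1 nM to saturation, expressing specific signal as a fraction of the maximum. Follow its release in excess unlabeled hormone to obtain koff. Expect better capture from the clone with higher occupancy near 1 nM, particularly if it also releases hormone more slowly.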